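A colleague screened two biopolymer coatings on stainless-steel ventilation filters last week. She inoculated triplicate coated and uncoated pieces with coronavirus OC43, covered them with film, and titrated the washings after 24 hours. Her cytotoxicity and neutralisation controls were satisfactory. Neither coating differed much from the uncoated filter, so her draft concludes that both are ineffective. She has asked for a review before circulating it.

Calling these coatings ineffective could discard two working materials. The calculation measures only improvement over steel, and bare steel filter can lower recoverable OC43 by four to five log beyond natural decay in a day of wet contact. Neither close replicates nor her cell controls would reveal this.

She should first inspect the absolute titres and check the standard's minimum recovery for incubated controls. A loss on bare steel well above 1 log, or titres near the detection limit, calls for this repeat.

1. Add at least three empty sterile plastic dishes, with the same inoculum, film, incubation and recovery as the filters. ISO 21702 does not require them. Also recover uncoated pieces immediately after inoculation.

2. Calculate mean log₁₀ titres per cm² for that baseline (U₀) and for incubated plastic (P), uncoated steel (U) and each coating (C).

3. Report background decay as U₀ − P, substrate activity as P − U, coated article activity as P − C, and the standard reduction as U − C. If U is far below P, suspect the steel. If both collapse, shorten the exposure.

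4. If the steel is active, put 75 µL of virus on coated and bare 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Steel can be inactive under these conditions, letting a coating's effect show. Confirm that U stays near P before crediting U − C to the coating.

The revised draft should label P − C as a departure from the standard, to which exposed metal may contribute. A coated filter can be active yet worse than bare steel, and low recovery can reflect retention as well as inactivation. Evidence for the steel effect is narrow, so she should check each virus, substrate and exposure separately.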